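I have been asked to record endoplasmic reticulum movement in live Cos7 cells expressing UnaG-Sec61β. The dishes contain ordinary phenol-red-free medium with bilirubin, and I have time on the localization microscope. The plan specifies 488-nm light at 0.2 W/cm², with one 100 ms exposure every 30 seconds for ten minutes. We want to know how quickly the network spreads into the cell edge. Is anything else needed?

A hasty answer would prescribe oxygen removal and leave me measuring movement in needlessly hypoxic cells. Glucose oxidase and catalase belong with bilirubin when UnaG is driven to blink at around 300 W/cm². At that intensity, oxygen cuts each emission event short, and prolonged exposure freezes unprotected cells. My illumination is over a thousand times weaker and totals about two seconds. I am also imaging whole tubules, so photons per blink are irrelevant. I will keep the ordinary oxygenated medium, record the series as planned and measure the advancing network.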